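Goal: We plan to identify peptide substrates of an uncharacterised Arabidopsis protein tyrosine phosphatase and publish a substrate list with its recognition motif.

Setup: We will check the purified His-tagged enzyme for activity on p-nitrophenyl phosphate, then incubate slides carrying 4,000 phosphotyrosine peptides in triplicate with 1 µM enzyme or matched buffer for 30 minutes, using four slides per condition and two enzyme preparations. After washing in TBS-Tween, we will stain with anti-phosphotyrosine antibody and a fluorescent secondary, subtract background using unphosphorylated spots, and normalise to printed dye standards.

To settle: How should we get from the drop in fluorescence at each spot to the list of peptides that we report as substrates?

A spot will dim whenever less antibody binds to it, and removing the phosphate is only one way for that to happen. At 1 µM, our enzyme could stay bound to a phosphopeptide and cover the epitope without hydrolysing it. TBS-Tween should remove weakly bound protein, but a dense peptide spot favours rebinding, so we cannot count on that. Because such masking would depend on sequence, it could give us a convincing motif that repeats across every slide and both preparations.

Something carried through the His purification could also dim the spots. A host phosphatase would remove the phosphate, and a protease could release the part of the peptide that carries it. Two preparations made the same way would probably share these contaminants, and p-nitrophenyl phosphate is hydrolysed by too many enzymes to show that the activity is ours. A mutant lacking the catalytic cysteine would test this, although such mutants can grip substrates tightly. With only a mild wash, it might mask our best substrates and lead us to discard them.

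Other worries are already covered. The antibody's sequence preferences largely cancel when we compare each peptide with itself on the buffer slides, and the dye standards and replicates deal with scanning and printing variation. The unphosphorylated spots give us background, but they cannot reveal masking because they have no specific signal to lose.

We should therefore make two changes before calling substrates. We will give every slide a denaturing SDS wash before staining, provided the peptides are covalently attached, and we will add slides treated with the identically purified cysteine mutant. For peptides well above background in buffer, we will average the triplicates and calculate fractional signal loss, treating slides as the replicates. A reproducible loss of, say, half the signal will make a peptide a candidate. If the mutant also dims spots after stripping, we will investigate them instead of simply subtracting them, since either the wash has failed or something else in the preparation is acting on the slide, and both would cast doubt on other hits.

What would then show that a candidate has actually been dephosphorylated? Every measurement so far is an absence of antibody binding on a crowded surface, and none detects the product. We will therefore make soluble versions of the top candidates and a randomly chosen unchanged peptide, incubate them with the enzyme, and measure the phosphorylated and dephosphorylated forms by HPLC at several times. Real substrates should accumulate product, while the unchanged peptide should give little or none.

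We will name as in vitro substrates the peptides that need active enzyme to lose their signal and also yield product in solution. The remaining hits will be reported as candidates, and the motif, derived against all measurable peptides, will be provisional until those measurements agree with it.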